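Channel blockers are meant to tell us how much calcium enters a dendrite by each route. You block one type and subtract. But block N-type channels and calcium goes up, because they normally activate potassium channels that end the spike. The spike widens, and other routes admit more.

Now take TPEN, a chelator used to ask whether cells need zinc. It strips out copper too. Adding zinc back reverses its effects, which feels reassuring, but zinc-filled TPEN can't capture copper either. In both cases a second process moves, and the customary measurement can't tell you so.

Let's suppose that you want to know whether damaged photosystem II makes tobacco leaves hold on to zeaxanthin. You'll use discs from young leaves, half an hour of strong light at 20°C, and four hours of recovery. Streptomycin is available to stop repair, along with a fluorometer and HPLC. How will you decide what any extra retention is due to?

You're hoping that the drug changes just one thing, the amount of damage. Whenever an inhibitor also shifts a connected process, the whole difference lands on your favourite explanation. Think of epoxidation, which removes zeaxanthin, as the potassium channel, and Fv/Fm as the comforting zinc control. You risk blaming damage for too much.

Here's what analogy couldn't tell you. Streptomycin slows epoxidation even after stress so mild that Fv/Fm is no different from controls. The epoxidase's nuclear gene is no guarantee. Unlike TPEN, the drug seems to act indirectly, perhaps because the enzyme responds to blocked repair itself, though that remains a hypothesis.

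So infiltrate with water or 3 mM streptomycin for an hour, and allow recovery at 10–20 µmol photons m⁻² s⁻¹. At each time, read Fv/Fm and freeze the same disc for HPLC. If pigment curves separate while fluorescence curves coincide, report slower epoxidation under streptomycin, and don't attribute it to extra photoinhibition.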